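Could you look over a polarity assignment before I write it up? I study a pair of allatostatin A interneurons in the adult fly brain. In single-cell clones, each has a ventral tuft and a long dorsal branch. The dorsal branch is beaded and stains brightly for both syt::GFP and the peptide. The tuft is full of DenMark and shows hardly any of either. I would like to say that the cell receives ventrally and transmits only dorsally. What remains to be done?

Peptides and classical transmitters occupy different vesicles, often in different branches, and in a peptidergic cell syt::GFP may mainly mark the peptide-filled dense-core kind. Your tuft could therefore release transmitter from small clear vesicles while looking empty. The dorsal beads cannot serve as a positive control, because their peptide stores could explain all their brightness.

Start by expressing nsyb::GFP in single-cell clones and co-staining for allatostatin A. Compare each region with your existing images, giving separate verdicts for input, synaptic output and peptide release.

If the tuft has nsyb::GFP puncta without peptide, score it as probably both receiving and making synapses. If both vesicle reporters are negative there, input is a reasonable assignment. Discount a smooth haze along the primary neurite, which is probably protein in transit.

Confirm any suspected output by serial-section immunogold electron microscopy, looking for clustered clear vesicles or a dense bar opposite a postsynaptic thickening. This matters because the reporters' preferences are inferred from staining in just one cell class. For now, write "ventral input, with ventral synaptic output unresolved".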